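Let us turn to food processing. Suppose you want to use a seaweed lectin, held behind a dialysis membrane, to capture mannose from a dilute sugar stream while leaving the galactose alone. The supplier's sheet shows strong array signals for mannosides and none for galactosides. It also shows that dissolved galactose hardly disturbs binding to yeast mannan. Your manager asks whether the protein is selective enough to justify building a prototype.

Notice that nobody has yet measured whether dissolved galactose binds. Picture a second pocket, away from the mannan site, which the sugar enters anomeric end first. On the array, that end is tied to the slide. In the competition test, galactose can fill the pocket while mannan stays put. You get two negatives from a protein that might hold galactose as firmly as mannose. We don't know how often lectins do this, so you test yours.

Use isothermal titration calorimetry on each sugar. Put roughly 50 µM protein in the cell and make twenty 2 µL injections of 20–50 mM sugar in identical buffer. Subtract the heats of dilution, and aim to end severalfold above Kd. For weak binding, fit with several fixed stoichiometries to check that Kd is stable. If you see no heat, change the temperature and try again.

Then calculate occupancy, [sugar]/(Kd + [sugar]), at your stream's concentrations. If galactose binds, repeat with saturating mannose in cell and syringe. Binding that persists means your device could collect both sugars.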